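A circuit modeller would naturally assume that enough repressor brings any promoter down to background. From my reading, T7 promoters in E. coli level off above it, and that floor rises with promoter strength and polymerase supply. Possibly polymerase gets onto newly copied DNA before the repressor returns.

Yeast Cdc5 is similar. Mutating the two residues with which this kinase grips a partner's phosphate ruins binding in a tube, yet leaves substantial recruitment in cells. Its intact binding cleft and the partner's multiple sites may explain that.

I take from both that a weakened activity can remain large when its surroundings favour it.

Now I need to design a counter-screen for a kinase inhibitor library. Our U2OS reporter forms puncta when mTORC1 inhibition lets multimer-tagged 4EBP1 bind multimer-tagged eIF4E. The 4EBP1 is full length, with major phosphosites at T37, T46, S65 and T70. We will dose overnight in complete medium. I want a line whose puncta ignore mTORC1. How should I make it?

My instinct is to mutate the famous residues and call the response zero, which is just the Cdc5 mistake. Four alanines would correspond to the two grip mutations, and the multimerizing tags could favour a remnant much as extra polymerase does. The sign differs, though: what survives here is a brake, so fed cells would read low, real inhibitors would raise them, and I'd throw those hits away.

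The four-alanine reporter can indeed gain puncta under inhibition, probably through other regulated sites. Labs get mixed results, so I'll include it for comparison.

A modeller can fit the leak, but I need the Cdc5 remedy of a more thorough mutant. I'll change all serines and threonines to alanine, keeping alanine replacement of the RAIP docking motif as a less well characterized backup. Each construct gets vehicle or 50 nM Torin1 for 12 hours, compared at matched fluorescence. Only one that is equally high in both goes into the counter-screen.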